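Shake a blood extract with chloroform, draw off the watery layer, and it looks perfectly clean. Yet an enzyme assay for oxidised glutathione now reads low against untreated standards, probably because a little dissolved solvent inhibits the enzyme. The general point is that a detecting reaction responds to everything in the tube, including whatever preparation left behind.

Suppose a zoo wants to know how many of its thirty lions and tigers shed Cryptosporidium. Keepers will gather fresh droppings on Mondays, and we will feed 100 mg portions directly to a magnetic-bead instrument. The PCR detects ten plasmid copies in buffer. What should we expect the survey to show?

Notice that the sensitivity belongs to a clean liquid, while the samples come from a crude one. Passengers in a sample can slow an enzyme enough to push small amounts below detection. Read fecal residue for dissolved solvent, polymerase for the assay enzyme, and plasmid for the untreated standards. I suspect that we would count too few shedders.

In domestic cats, nearly all direct extracts can be inhibited, and a wash cuts the delay by three to four cycles. Oddly, it uses chloroform, so drying matters. Under a hood, mix 100 mg with 1 mL of 2:1 chloroform:methanol, spin, and dry the solids at 40°C for ten minutes, or until no solvent remains, before extracting. For big cats, try paired portions first. If the wash helps, spiked control DNA should appear earlier, and known positives no later.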